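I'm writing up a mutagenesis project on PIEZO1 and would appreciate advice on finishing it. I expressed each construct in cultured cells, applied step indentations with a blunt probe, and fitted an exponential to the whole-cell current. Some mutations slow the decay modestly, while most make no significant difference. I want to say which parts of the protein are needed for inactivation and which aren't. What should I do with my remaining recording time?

Spend it on cell-attached pressure clamp, and above all include the mutants that look unchanged. A motionless probe sets displacement, while force declines as the cell relaxes. Your fits therefore probably combine inactivation with deactivation, which is closure as the stimulus wanes. A severe defect can then look mild or absent, however many cells you record.

1. Interleave every construct with wild type. Zero the resting potential with a high-potassium bath and clamp the patch at −60 mV.
2. Apply 500 ms suction steps in 5 mmHg increments to about −80 mmHg. Give +5 mmHg for one second before each, and allow about ten seconds for recovery.
3. Fit normalised peaks to I/Imax = 1/(1 + exp((P50 − P)/k)), with P as suction magnitude, to identify shifts in sensitivity.
4. From those curves, pick three nearly saturating pressures, usually between −50 and −60 mmHg. Average the ratio of peak to end-of-step current and test it against wild type. Values around 5 are typical of normal channels, and values around 2 suggest impairment.
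5. Test availability, since a patch can adapt as well. Give a −60 mmHg pulse, allow recovery, and repeat it straight after 500 ms at −20 mmHg. Divide the second peak by the first. Expect about half to remain for wild type and most to remain for an impaired mutant.
6. Run trains of six 250 ms pulses at −60 mmHg, with gaps from 50 to 1000 ms in different trains. Normal peaks dwindle, whereas steady peaks mean little inactivation or very fast recovery.

Describe a mutant as normal only if decay and availability both match, and specify the stimulus, because poke and stretch may gate the channel differently. Leave untested regions unresolved.

Deactivation's contribution is inferred, and results across labs are mixed. Check it yourself by including a mutant with a known defect and comparing its effect in the two assays.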